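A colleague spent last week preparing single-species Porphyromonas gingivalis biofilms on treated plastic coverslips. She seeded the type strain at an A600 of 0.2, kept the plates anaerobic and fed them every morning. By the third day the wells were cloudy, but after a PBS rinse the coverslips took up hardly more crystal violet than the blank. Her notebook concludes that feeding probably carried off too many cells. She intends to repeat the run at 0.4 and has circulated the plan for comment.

The repeat should start at 0.01. Her cloudy wells suggest that the bacteria grew and failed to attach. Extra cells help a broth culture get going, but with this organism on bare plastic they can weaken the biofilm or prevent it entirely. A start of 0.01 establishes well even with daily feeding, so she has no need to compensate for those losses.

She should pre-reduce brain heart infusion with hemin and menadione for at least 48 hours, wash a 48-hour anaerobic culture once in PBS, and resuspend it in that medium. The volume of stock to use is 0.01 times the final volume, divided by the stock A600. For 20 mL from a stock reading 0.8, that means 0.25 mL of stock and 19.75 mL of medium. She should then incubate the coverslips anaerobically for 72 hours, exchange about three-quarters of the medium each day, and finish with one gentle PBS rinse.

The density effect rests on unquantified observation from a single laboratory, and no cutoff is known. Crowded cells might use up nutrients or settle in loose layers, but neither explanation is established. She should therefore run 0.003, 0.01, 0.03, 0.1 and 0.3 side by side from three independent cultures, and choose by the crystal violet left after rinsing, less that on a medium-only coverslip. Species-specific qPCR makes a useful second check, although it also counts dead cells and extracellular DNA.

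If she again finds bare coverslips in cloudy wells, her first move should be downward in density. If the wells are clear too, she should check viability and anaerobiosis. A change of strain, medium, surface or duration calls for a fresh comparison, and other species or mixed biofilms need their own seeding densities.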